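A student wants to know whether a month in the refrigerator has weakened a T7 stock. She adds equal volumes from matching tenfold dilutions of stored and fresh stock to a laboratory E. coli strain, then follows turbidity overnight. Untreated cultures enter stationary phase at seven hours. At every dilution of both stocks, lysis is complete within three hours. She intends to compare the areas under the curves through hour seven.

**Question 1. When would ending the calculation at stationary phase give a misleading answer?**

It misleads when a phage lyses cultures only after the control stops growing. Infected and untreated areas then match up to the cutoff, and a susceptible strain is called resistant. Host range screens of diverse phages therefore benefit from a fixed 0–24 hour window, with speed given as its own result.

**Question 2. Does that concern apply to her experiment?**

It does not. All her cultures finish lysing at least four hours before the endpoint, so the calculation captures every lysis event. A weakened stock would reveal itself by clearing cultures later, which the conventional window measures well. She should keep her plan.

**Question 3. How should she make the comparison?**

She should subtract the blank, integrate from zero to seven hours, and compute 1 − (infected area/untreated area) at each dilution. Consistently lower values for the stored stock, beyond replicate variation, indicate less activity per volume. Attributing that difference to storage assumes that both stocks started at the same titre.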